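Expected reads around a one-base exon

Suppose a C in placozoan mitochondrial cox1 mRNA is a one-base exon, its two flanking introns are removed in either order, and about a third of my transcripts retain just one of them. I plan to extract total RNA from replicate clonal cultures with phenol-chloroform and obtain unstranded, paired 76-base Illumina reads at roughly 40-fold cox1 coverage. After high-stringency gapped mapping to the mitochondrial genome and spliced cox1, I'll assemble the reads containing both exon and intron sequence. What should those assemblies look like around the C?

The unspliced order is upstream exon, intron 1, C, intron 2, downstream exon. Removing intron 1 first joins the C to the upstream exon while leaving it attached to intron 2. Removing intron 2 first joins it to the downstream exon while leaving it attached to intron 1.

A single base is too short for an aligner to anchor, so could stringent mapping lose these reads? In either intermediate, the C is still continuous with one intron. A read crossing the new junction therefore needs only one gap, with a substantial match on each side if the junction is reasonably central. The awkward case is mature mRNA, where the C lies between two gaps, and your spliced cox1 reference covers that.

Depth should be modest but adequate. A third of 40-fold coverage is roughly 13 reads, or six or seven per intermediate if the two orders are equally common. Some will have overhangs too short to use, and pooling replicates will make up for that. Unspliced RNA or residual mitochondrial DNA could contribute intron 1–C–intron 2 reads, but neither would create the spliced junctions. Unstranded reads can be oriented against the reference.

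You should therefore get two kinds of partly spliced assembly, written in the sense direction:

**5′ upstream exon–C–start of intron 2 3′**

**5′ end of intron 1–C–downstream exon 3′**

You will also recover ordinary exon–intron boundaries at the far end of each retained intron, while mature reads, outside your selected set, will show upstream exon–C–downstream exon. In both informative assemblies, the same single C sits directly between a flanking exon and the intron that has yet to be removed.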